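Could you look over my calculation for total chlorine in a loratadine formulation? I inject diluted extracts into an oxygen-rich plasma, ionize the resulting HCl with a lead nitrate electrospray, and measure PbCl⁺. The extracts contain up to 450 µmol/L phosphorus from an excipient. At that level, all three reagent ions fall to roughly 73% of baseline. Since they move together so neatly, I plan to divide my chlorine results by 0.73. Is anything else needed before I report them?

Measure how much chlorine response you actually lose before dividing by anything. With lead and phosphorus, expect about a third of the reagent ion loss, so your calculation could read roughly a quarter too high.

The missing ions are converted to PbH₂PO₄⁺, which probably continues to make PbCl⁺ from HCl. That fits lead's preference for chloride, for which aqueous formation constants are a useful guide. Three ions falling together tells you nothing about the reactivity of their product.

1. Run a blank, because the lead electrolyte can contain chloride.
2. Inject one loratadine concentration with 0, 100, 250 and 450 µmol/L phosphorus.
3. At each level, calculate S, the blank-subtracted PbCl⁺ response divided by that of the clean standard.
4. Scan widely for PbH₂PO₄⁺. Its reaction with HCl is inferred, so let the measured response decide the correction.
5. Divide each extract's apparent concentration by the S for its phosphorus level.
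6. Spike real extracts and check recovery, since experience so far is limited to model compounds.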